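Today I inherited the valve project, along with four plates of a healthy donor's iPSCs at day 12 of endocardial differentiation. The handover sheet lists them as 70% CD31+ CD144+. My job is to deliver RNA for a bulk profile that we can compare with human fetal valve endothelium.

Most people would simply collect that whole 70%. But some of it will be vascular, which would skew my profile away from endocardium. Adding NPR3 is tempting, until I remember that chamber cells express it and valve cells do not. LEPR keeps both. So I will take LEPR+ CLDN5− cells from the live CD144+ gate and divert the vascular CLDN5+ cells, after checking that my antibodies stain intact cells. This sort has little track record, so qPCR on both fractions comes before any libraries. Even then, I can only claim endocardial enrichment.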